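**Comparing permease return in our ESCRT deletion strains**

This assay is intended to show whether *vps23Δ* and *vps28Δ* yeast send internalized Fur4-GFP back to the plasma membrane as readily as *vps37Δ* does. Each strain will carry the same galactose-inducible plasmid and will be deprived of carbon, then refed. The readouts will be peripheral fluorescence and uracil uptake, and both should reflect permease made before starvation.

1. Prepare all media without cycloheximide. Although it is the standard way to exclude new protein, 0.1 mg/ml at refeeding stops any detectable Fur4-GFP return in *vps37Δ*, through an unidentified mechanism. Its effect in the other deletions is uncertain, and normal clearance would not prove it harmless.
2. Include wild type as a check on residual synthesis. It shows no return, so the positive control must be *vps37Δ*.
3. Grow the cells in galactose for 90 minutes to build up tagged permease.
4. Add glucose and wait 20 minutes. This represses the promoter and takes the place of the inhibitor.
5. Wash into medium lacking carbon for 60 minutes to drive the permease inside, then take baseline readings.
6. Resupply glucose and collect both readouts for an hour. Fluorescence locates the permease, while uptake shows that it works at the surface.
7. Examine the controls first, because a failed assay can resemble a recycling defect. If *vps37Δ* recovers and wild type does not, compare the mutants. Otherwise, check induction and repression and repeat the run.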